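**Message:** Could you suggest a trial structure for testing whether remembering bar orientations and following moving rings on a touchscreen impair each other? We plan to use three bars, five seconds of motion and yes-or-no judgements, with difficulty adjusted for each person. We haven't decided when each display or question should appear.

**Reply:** Be careful about letting one task span the other. Material held across a separate activity can take most of the loss, probably because people put the activity first, leaving it looking immune.

This happens when dot tracking fills a colour-memory delay. With orientations it is only a suspicion, but showing bars before the motion and testing them afterwards might similarly hide your tracking cost.

Since calibration and answering tracking first don't reliably prevent that concealment, start both tasks together. Try about 1.2 seconds for bars and target cues, then hide the orientations and cues during motion. Display both probes simultaneously, and only then request one answer, chosen at random. Compare each task with single-task blocks using identical displays. To check the suspicion, add blocks with tracking inside the memory delay, still asking one question: if timing matters, their tracking cost should be smaller.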